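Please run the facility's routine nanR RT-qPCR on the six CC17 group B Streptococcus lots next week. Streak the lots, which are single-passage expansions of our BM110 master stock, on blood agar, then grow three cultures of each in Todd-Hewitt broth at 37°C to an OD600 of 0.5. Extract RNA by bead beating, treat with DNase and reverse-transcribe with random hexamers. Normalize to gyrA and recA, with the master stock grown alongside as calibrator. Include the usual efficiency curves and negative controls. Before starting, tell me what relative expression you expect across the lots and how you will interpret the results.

I expect every lot to sit near a relative expression of 1, with most means between about 0.7 and 1.4, although that range is my estimate of ordinary culture and assay scatter. Each lot is one passage from the calibrator, which leaves little opportunity for a regulatory variant to take over. Any peculiarity of nanR regulation in CC17 is shared by the BM110 master and should cancel in the ratio.

Could the growth conditions create a difference? Sialic acid utilization genes are likely to respond to carbon availability, so uneven glucose depletion is a risk. At an OD600 of 0.5 in the same Todd-Hewitt broth, however, the cultures should be in much the same metabolic state, and any influence of the blood agar should have faded during outgrowth. Matched harvests should also keep gyrA and recA steady, and a stress response affecting recA would show as a shift between them.

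I also wonder whether nanR will be weakly expressed without added sialic acid. Residual genomic DNA could then make the lots look falsely alike, but DNase treatment and the usual no-RT controls cover that, while the efficiency curves will show whether the signal is quantifiable. None of this gives me a reason to alter the assay.

I will run it as written, calculating efficiency-corrected ratios against the geometric mean of the two references and comparing lots on the log scale, with cultures as the replicates. Values near 1 with clean controls will mean that the lots match the master for nanR expression under these conditions. I will read one stray culture as probable handling variation, and a similar shift in all six lots as pointing first to the calibrator. A lot that differs roughly twofold or more in all three cultures, with stable references, will be reported as a likely real deviation.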